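A flow cytometry gate for the transcription factor RORγt is meant to count Thetis cells, immune cells of mouse lymph nodes. One subset expresses so little that about half its members can be excluded in young mice, and other markers are needed to recover them. Any compulsory hallmark erases the true cases that show it least.

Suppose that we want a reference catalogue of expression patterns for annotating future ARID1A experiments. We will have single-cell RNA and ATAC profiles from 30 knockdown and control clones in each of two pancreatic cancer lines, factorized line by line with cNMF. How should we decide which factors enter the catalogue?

Admission to the catalogue is also a gate. The tempting hallmarks are pathway enrichment and shared genes between lines, and a catalogue requiring them would make knockdown look more orderly than it may be. No substitute marker list will help here, because the overlooked factor can recur with different genes.

An unenriched, weakly coexpressed factor can represent transcriptional variability, probably arising as cells derepress different genes. Judge it by behaviour. Measure similarity among its highest-usage cells over its top 20 genes, and correlate median usage with dispersion across clones of at least 20 cells. Repeat for factors fitted at the same rank to 30 gene-wise shuffles. Look for lower similarity and a stronger positive correlation than the shuffles give, persisting after depth matching. If usage also rises with ATAC peak entropy, enter it as a variability axis whose cells share no single state.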